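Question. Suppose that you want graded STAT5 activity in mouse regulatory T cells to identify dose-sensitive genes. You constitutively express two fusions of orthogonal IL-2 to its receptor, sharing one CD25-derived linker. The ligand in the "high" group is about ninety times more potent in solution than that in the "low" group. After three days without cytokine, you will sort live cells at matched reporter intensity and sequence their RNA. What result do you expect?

Model answer. Unequal transduction is the obvious confounder, but sorting at matched reporter intensity addresses it. The less secure assumption is that an order of potency measured with separate molecules will survive joining them together.

A tether raises local concentration, which predicts binding. Lasting output also requires that the receptor remain available. A ligand that grips tightly may engage a newly made receptor and provoke its internalization and destruction, while a looser one may spare it. This is a proposed mechanism, and has not been demonstrated.

Here the "high" group carries the tight binder, and matching the reporter doesn't match the amount of surviving receptor. From the known behavior of this mouse system, I would provisionally expect "high" cells to resemble starved cells, and "low" cells to show sustained STAT5 target expression. Trusting the labels would make genes that STAT5 induces appear to be repressed by it.

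Soluble potency can therefore put tethered cytokines in the wrong order, and signal levels must be assigned by measurement. Since the reversal rests on two variants, simply swapping the labels is also unsafe. I would build an affinity series that includes attenuated ligands, each on CD25-derived and glycine-serine linkers of 15–26 residues. I would measure phospho-STAT5 at 15–18 hours after transduction and near day three, against starved and fed controls. For sequencing, the "high" construct should be one that maintains its signal and enriches between days one and five of withdrawal, with supporting Bcl-2 staining and dye dilution.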